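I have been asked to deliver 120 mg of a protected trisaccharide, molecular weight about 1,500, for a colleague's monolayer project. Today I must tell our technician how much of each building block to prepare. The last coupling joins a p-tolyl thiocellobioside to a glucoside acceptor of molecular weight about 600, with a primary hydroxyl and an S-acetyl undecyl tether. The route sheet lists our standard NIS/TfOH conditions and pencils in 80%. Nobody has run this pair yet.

My quantities depend on that 80%, and I cannot trust it. The tether is a thioester. If I add promoter with both partners present, it will probably attack that sulfur too, and I could isolate almost nothing. Making spare acceptor would not solve that. I need the donor to use up the promoter first, so I will specify preactivation with p-toluenesulfenyl chloride (p-TolSCl) and AgOTf.

That can deliver around 70%, but the precedent is slim and the explanation is an inference, so I will budget for 50%.

Moles of acceptor equal target mass divided by the product of target molecular weight and fractional yield. That gives 120/(1,500 × 0.50) = 0.16 mmol, or 96 mg. With acceptor at 0.9 equivalent, I need about 0.18 mmol of donor. I will request another 0.027 mmol of acceptor and 0.030 mmol of donor for a pilot.

For that pilot, I will stir the donor alone at 0.1 M in dry dichloromethane with activated 4 Å sieves for 30 minutes, then cool to −78 °C. Next come 3 equivalents of AgOTf in 1:1 ether/dichloromethane, five minutes of stirring, and precisely 1.0 equivalent of p-TolSCl, since leftovers would endanger the tether. The color should vanish in seconds, and the donor spot within about ten minutes. Otherwise, I hold back the acceptor and examine my reagents.

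Only with the donor gone will I trickle the acceptor solution down the cold wall. I will warm to −20 °C over an hour, quench with diisopropylethylamine when the acceptor is consumed, filter through Celite, and purify.

I want the right mass and S-acetyl peaks near 2.3 ppm (proton) and 195 ppm (carbon) before recalculating with my isolated yield. If the activated donor proves too fragile, I will propose an imidate or later sulfur installation.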